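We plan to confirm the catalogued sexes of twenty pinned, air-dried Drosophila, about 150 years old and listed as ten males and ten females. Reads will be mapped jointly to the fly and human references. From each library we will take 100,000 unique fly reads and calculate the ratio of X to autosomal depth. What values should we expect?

DNA from curators' fingers is the obvious concern, but your joint mapping will separate it out.

More interesting is that you are comparing large and small bodies that dried in air. The larger may stay damp and decay for longer, which could explain why old female flies can give poorer genomes than males despite their extra tissue. Labs disagree on this, and anyone budgeting whole genomes should check it in a shallow run.

To mislead you, though, that damage would have to affect the quantity you measure. Yours is a ratio within one library, from a fixed number of unique reads. Decay removes X and autosomal fragments alike, and 100,000 reads are ample to resolve a twofold difference. A female too degraded for good variant calls will still read as female.

Go ahead as planned, treating both sexes alike. Expect a ratio near 1 for females and near 0.5 for males.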